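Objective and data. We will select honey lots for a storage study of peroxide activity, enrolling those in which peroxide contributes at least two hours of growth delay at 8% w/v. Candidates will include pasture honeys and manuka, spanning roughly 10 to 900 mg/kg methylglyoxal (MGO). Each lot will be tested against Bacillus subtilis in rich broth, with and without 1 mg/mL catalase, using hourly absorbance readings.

The lots differ widely in MGO, so their catalase responses may not be comparable. At 1 mg/mL, catalase usually shortens the broth delay caused by reagent MGO. If this also occurs within honey, which is not established, MGO-rich lots could qualify on overstated peroxide activity.

Each lot with appreciable MGO will therefore have replicated, matched MGO cultures with and without catalase. At 8% w/v, the match in mg/L is 0.08 times the lot's content in mg/kg. Untreated, catalase-only and sugar-only controls will be included. We will compare times to 10% of maximal absorbance, diluting further and rematching wherever growth is prevented.

The hours removed from the honey delay will be the upper estimate. Where the MGO delay also shortens beyond replicate scatter, we will report that rescue and subtract it, stopping at zero, for a lower estimate. This provisional correction assumes additive delays and equivalent behavior of reagent and honey MGO.

Lots meeting the threshold at both ends will be enrolled. Those meeting it only at the upper end will be held in reserve.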